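When no drug crosses skin from a hydrogel microneedle patch, a hasty reader calls the compound impermeable. But a patch held under liquid by a loose weight can lift out. Its needles then never draw water from the skin, never swell and deliver nothing. A clamped grid keeps them inserted.

A low hormone signal from cultured intestinal glands can mislead in a similar way. In magnesium-free washes the glands can detach, probably because their adhesion proteins require that ion, leaving fewer to secrete. In both assays, an attachment fails in a new liquid, and the failure passes for a property of the specimen.

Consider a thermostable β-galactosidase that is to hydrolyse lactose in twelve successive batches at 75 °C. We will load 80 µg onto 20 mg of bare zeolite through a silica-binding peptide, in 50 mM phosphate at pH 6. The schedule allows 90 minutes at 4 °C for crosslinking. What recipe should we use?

The enzyme corresponds to the patch or the glands, and each batch supplies new liquid. Any enzyme poured away would make the catalyst seem short-lived. Unlike the patch, it cannot be clamped, and the zeolite offers no amines for bonding. It must be tied to neighbouring proteins.

How much reagent this takes is a matter of experience. The cautious choice, 0.5% glutaraldehyde, leaves about half the activity open to elution, so too little is the larger risk. With material for one preparation, use 10%.

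At 100 µL per 5 mg, our pellet needs 400 µL. The volume of 25% stock is 400 × 10 ÷ 25, or 160 µL, with 240 µL of buffer. Rotate for the 90 minutes and wash three times. Because ordinary washes cannot reveal poor crosslinking, give an aliquot three five-minute rounds in 1 M betaine, pH 6. Its eluate should be inactive, while an uncrosslinked control should release its enzyme.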